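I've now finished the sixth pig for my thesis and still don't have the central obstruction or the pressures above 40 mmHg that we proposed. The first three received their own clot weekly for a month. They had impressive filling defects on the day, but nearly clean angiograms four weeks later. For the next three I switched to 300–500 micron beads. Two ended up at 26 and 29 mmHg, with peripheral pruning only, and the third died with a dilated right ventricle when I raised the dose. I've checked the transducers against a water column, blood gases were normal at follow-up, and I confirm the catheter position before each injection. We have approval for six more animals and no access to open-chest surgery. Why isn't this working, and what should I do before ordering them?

Your technique sounds fine, but pigs clear fresh clot quickly, and beads that small only lodge peripherally. The death was probably acute overload of an unconditioned right ventricle.

I'd switch to long silk strands, which form lasting central plugs. Flush sterile 15 cm lengths of size 0 silk singly with saline through a long 6 French sheath, 15–30 per session. Treat left, right, then left at weekly intervals, sparing the right cranial lobe. Stop when mean pressure exceeds 40, 45 and 50 mmHg respectively, or sooner if cardiac output falls, mean systemic pressure drops below 60 or the artery occludes.

Before ordering, amend your approval. This can exceed your target, but is only established in 25–30 kg males and deaths remain possible, so pilot two pigs, checking pressure and angiograms four weeks after finishing.

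Failing that, plug the left pulmonary artery (30–50% oversized), wait two weeks, then embolize the right lower lobe weekly for five weeks with 1–2 mL of cyanoacrylate and Lipiodol in small portions, or half your tolerated bead dose. Your committee would then need to accept about 30 mmHg with ventricular remodeling.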